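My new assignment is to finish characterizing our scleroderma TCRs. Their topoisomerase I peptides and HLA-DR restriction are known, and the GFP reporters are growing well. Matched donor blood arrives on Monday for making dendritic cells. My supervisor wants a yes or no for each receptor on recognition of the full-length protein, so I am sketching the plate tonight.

Every dendritic cell on my plate will make topoisomerase I, whether or not I add any. Some may display it, lighting up a truly autoreactive reporter and flattening its fold change.

I'll therefore split the no-protein wells between DR blockade and isotype, using 10 µg/mL of either. If blockade clearly lowers a high GFP baseline, that receptor stays in, although the peptide responsible remains unproven. I'll also hold back some of Monday's monocytes and measure GFP with protein minus GFP without it. Dependence on added antigen may still show there.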